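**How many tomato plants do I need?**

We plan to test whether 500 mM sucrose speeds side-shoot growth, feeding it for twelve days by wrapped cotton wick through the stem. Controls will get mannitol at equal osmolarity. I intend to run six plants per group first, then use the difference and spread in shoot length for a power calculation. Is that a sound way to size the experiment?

**Best answer**

Most people would ask about osmotic effects, which your matched control is there to address.

Your estimates, though, depend on a solute-rich liquid staying liquid all along a thread. Gradual drying can leave part of the solute on the thread, so the recipient is underdosed.

Rose wicks can collect sugar crystals from 300 mM upward despite protection, probably through evaporation. In tomato that remains a suspicion, which inspecting a few wicks would test. It could shrink your pilot's effect, leading you to grow far too many plants or give up.

Establish delivery first, still at 500 mM. Trim the leaf at the target node to its two lowest leaflets, put the cut rachis straight into solution, and keep it submerged. Remove another 0.5 cm after a week. Check uptake by weighing against an evaporation blank, and arrival with ¹³C-sucrose. If both hold up, base your calculation on rachis-fed plants and rachis-fed controls.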